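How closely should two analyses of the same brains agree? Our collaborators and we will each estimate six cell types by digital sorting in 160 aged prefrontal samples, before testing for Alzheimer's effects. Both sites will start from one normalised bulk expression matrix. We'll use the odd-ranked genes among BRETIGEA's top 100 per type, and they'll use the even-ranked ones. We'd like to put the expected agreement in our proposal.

Differences in preprocessing are the usual source of discord between sites, but your shared matrix removes them.

What remains is that you will be measuring each quantity with different indicators. Two halves of a list are interchangeable to the extent that both follow a common signal. Where that signal is faint, each half is swayed by its own members' quirks, although both still return tidy estimates.

Which lists are like this has to be learned from data. In aged cortex, neuronal markers correlate with each other at about 0.7–0.8, and even microglial markers reach about 0.4, so expect reasonable to close agreement for five types. Expect the worst agreement for oligodendrocyte progenitors (OPCs). You could waste weeks hunting for a coding error behind that mismatch, and I can't tell you how far it would carry into your disease results.

BRETIGEA's OPC markers have a median correlation of only about 0.1, and their estimates change with marker selection. We don't know the cause. Propose adjusting for neurons, astrocytes, microglia, oligodendrocytes and endothelial cells, subject to two checks. Report each type's median pairwise correlation over the full 100 markers. Then, since one split says little, make 100 random draws of 50 from the top 500 (25 from 250 for OPCs) and correlate the resulting estimates. Agree now that both sites will omit any type that performs poorly on both.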